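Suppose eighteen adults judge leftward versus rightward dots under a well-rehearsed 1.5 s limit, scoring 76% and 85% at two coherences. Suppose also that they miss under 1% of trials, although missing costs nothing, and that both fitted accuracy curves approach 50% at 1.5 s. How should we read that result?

Most people would first truncate a fixed-criterion model, since so little is missed. Yet correct-response log odds equal 2vB/s², for drift v, criterion B and noise variance s², so truncation leaves accuracy above chance. Answers requiring no net evidence have B = 0, giving 50% at either coherence while preventing misses. A falling criterion or timed guessing might supply them.

Labs' results differ and endpoints are partly extrapolated, so check your late confidence intervals and refit the curves to fixed-criterion simulations. If the fall is clear and absent from those simulations, reject simple truncation.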